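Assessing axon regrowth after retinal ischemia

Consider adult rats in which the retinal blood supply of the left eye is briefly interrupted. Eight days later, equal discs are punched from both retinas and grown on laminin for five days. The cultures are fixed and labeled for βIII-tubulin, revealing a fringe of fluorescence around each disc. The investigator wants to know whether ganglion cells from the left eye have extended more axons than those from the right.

Counterstain for the glial marker GFAP, and score a fiber as an axon only if it is tubulin-positive and GFAP-negative. The fringe contains migrating Müller cells and astrocytes as well as axons. Some of these glia make βIII-tubulin, and more emerge after ischemia, so measuring the whole fringe favors the left eye whether or not its axons grew better.

Include a nuclear stain and capture the full perimeter of each disc. Axons are slender and continuous. Glia may be broad and stellate, with tubulin concentrated around the nucleus, but they also send out long processes with no nucleus in view. These are easily mistaken for axons without GFAP. Separate overlapping structures in confocal sections, since a blanket GFAP mask would remove axons that follow glial processes, particularly on the ischemic side.

Next, code the images and draw a contour 200 µm outside each disc. Count the axons that cross it, confirming that each is GFAP-negative. Because discs vary widely, take the mean of about five to eight attached discs per retina, then compare left with right in each rat.

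Describe the glial response with a separate count of double-positive cells and this ratio:

Glial migration = GFAP-positive area outside the disc ÷ disc area.

If total tubulin area has already been measured, partition it into axonal, glial, and ambiguous signal. The glial fraction is not well established and must be estimated from the images at hand. Test the axonal difference with the ambiguous signal included and then excluded, and see whether crossings agree. Where restaining is impossible, offer provisional counts of clearly traceable fibers and explain that any added area could be axonal, glial, or both.

Real axon growth can accompany glial migration. A higher crossing count supports it in culture, although it does not demonstrate regeneration in the living rat.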